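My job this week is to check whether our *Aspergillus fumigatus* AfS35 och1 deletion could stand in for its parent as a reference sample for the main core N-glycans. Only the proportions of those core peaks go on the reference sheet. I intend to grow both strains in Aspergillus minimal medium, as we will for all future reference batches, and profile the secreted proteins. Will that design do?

Och1 and minimal medium together make me stop for a moment. AfS35 shows its extra Och1-dependent glycans in Sabouraud broth and not in minimal medium, so matching profiles would mislead me if I were asking what the enzyme makes.

But my sheet covers only the main core glycans, and minimal medium is adequate for those. It is also the medium the reference batches will be grown in. Whatever keeps the extra glycans from appearing, the peaks I need will be there to compare, and a rich broth would add background without changing my decision.

I'll grow three cultures of each strain together, release N-glycans from equal amounts of secreted protein, and run our normal blank. For each core peak, I'll divide its area by the summed core areas, then compare the strains against our usual batch tolerance.

I'm staying with minimal medium. If the proportions agree, I'll approve the deletion strain as a core glycan reference under those growth conditions.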